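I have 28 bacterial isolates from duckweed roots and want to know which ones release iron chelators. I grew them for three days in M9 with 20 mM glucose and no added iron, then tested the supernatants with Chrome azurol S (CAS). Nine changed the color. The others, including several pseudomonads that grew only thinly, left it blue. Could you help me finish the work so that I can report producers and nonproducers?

Those thinly growing pseudomonads have only been offered glucose. Siderophore output depends on the carbon source, and a Pseudomonas can be negative on glucose yet strongly positive on succinate. Other bacteria do the reverse, so retest all 28 on both.

Wash rich-medium precultures three times in saline. Inoculate parallel M9 cultures without added iron, one with 20 mM glucose and one with succinate, plus one with 5 mM benzoate if you have room. Record growth and sample on days 3, 5, and 9, since production can start late.

Phosphate interferes with CAS, but cutting it can cost yield. Dilute supernatants and medium blanks fivefold in water instead, and check that diluted medium reads like water. Read at 630 nm once the color is stable. Convert (blank − sample)/blank using desferrioxamine B standards in equally diluted medium, and multiply by the dilution factor. Use low phosphate if dilution hides weak producers.

Report each isolate's best titer and substrate. Before calling one negative, test it on CAS agar. A halo, or continued poor growth in liquid, calls for another medium.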